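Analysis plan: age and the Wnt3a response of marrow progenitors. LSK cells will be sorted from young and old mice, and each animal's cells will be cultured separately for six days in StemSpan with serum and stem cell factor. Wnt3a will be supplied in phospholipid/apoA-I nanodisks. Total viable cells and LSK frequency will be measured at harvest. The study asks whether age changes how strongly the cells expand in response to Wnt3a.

Conditions. Cells from every mouse will receive buffer, loaded disks or empty disks throughout the six days. Both disk preparations will be made in parallel from common stocks and matched for dose, with residual detergent equal in all wells.

Rationale. Empty preparations themselves increase total and absolute LSK counts in such cultures. A ratio of loaded disks to buffer would therefore combine the responses to cargo and carrier, and an age difference in that ratio could not be assigned to Wnt3a. The absence of a β-catenin rise with empty disks at 24 hours does not justify omitting them.

Outcomes. Absolute LSK number, calculated as viable cells multiplied by LSK frequency, is primary. Total cell number is secondary. Because LSK is a surface phenotype, neither will be reported as functional stem cell number.

Contrasts. Replicate wells will be averaged within each mouse. Carrier activity will be expressed as log(empty/buffer) and reported for each age group. The Wnt3a response will be log(loaded/empty), and the conclusion about aging will be drawn by comparing this value between old and young mice.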